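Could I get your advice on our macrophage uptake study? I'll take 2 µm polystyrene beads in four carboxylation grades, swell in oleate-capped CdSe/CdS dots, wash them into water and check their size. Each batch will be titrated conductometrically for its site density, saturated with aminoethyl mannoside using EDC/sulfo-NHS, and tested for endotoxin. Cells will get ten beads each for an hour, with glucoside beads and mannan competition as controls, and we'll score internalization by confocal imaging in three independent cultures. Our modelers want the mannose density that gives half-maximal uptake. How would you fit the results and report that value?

The weak point is the horizontal axis. Conductometric titration counts acid groups before coupling, whereas your modelers need the mannose attached afterward. Excess mannoside does not make those equal, because activated esters hydrolyze, some acids are reachable by hydroxide but not by sugar, and crowding can lower the yield on the densest beads. Residual oleate might add titratable groups too, although I am less sure that contribution matters. You could obtain a smooth, reproducible curve whose midpoint is substantially wrong, and neither glucoside beads nor mannan would reveal it.

Other concerns are better covered. Leftover charge will differ among grades, but glucoside beads of each grade should account for most of the resulting nonspecific uptake. Confocal stacks with a clear cell boundary can distinguish attached from internalized 2 µm beads, and counting beads makes unequal dot loading largely irrelevant. Four densities are sparse for a sigmoid, however, so they will support only a simple fit, and only if they span the rise and approach a plateau.

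I would keep the design and add a direct mannose measurement on each finished batch. Acid-hydrolyze a counted, thoroughly washed aliquot and quantify the released sugar by chromatography, using beads mock-coupled without EDC as the blank and a mannoside spike for recovery. Convert this to molecules per square nanometer using your measured diameter. Then fit internalized beads per cell, minus the matching glucoside value, to a Hill curve with a zero baseline, treating cultures as the replicates. Report the midpoint as total coupled mannose density at ten beads per cell and one hour, with a confidence interval that includes the sugar assay's error. If the four batches do not bracket the transition, give your modelers a bound instead.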